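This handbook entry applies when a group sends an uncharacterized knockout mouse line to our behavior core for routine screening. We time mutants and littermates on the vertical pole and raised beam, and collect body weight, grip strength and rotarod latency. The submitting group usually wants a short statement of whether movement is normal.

1. Flag unusually short times as well as long ones, using two-sided tests. Mice with rotarod deficits can outpace controls, as in the Huntington's models BACHD (2 to 12 months) and N171-82Q (when young). Screening only for slowness would pass them as normal.
2. Put video counts of slides, falls and foot slips next to every time. This matters most, because a stopwatch cannot distinguish skill from lost control.
3. Pilot each line, age and task before predicting a direction. The evidence for fast finishing is inconsistent between laboratories, and direction can change with age, as when N171-82Q males turn slow by 14 weeks.
4. Analyze controlled descents separately and list exclusions by genotype, since keeping only the quickest trials can favor slides.
5. Repeat the comparison with mutants within two standard deviations of mean control weight, because size might affect descent.
6. Consult rotarod latency and grip strength divided by body weight before signing off. These help show whether a fast line is also uncoordinated or weak for its size.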